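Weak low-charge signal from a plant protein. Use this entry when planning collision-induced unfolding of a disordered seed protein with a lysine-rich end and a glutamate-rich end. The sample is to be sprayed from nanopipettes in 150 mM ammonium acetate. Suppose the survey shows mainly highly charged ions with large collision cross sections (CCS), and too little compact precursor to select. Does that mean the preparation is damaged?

The usual response is to add salt to make the sample more native, or to purify it again, but more salt may deepen the problem and a fresh batch would meet the same buffer. In acetylated α-synuclein, also disordered with oppositely charged ends, raising ionic strength shifts nanopipette-sprayed ions towards extended forms. Ammonium acetate alone can do this, and NaCl can almost eliminate compact ions. The NaCl shift reflects expansion in solution and is not set by sodium adducts. Weakened attraction between the ends is the likely cause. Treat this as a risk for the seed protein, and test it.

1. Exchange an aliquot into 20 mM ammonium acetate without NaCl. This is the main change to try. Some extended ions may remain, and the buffer is far from physiological.

2. Prepare comparison samples in 100 mM ammonium acetate and in 100 mM plus 25 mM NaCl. Run all three in triplicate with matched pH and emitters. Don't substitute another dilute buffer untested, since ionic strength does not rank different formulations.

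3. Hold the source at gentle settings. A Synapt HDMS can be run at 1.0 kV capillary, 30 °C source, 18 V cone and 5 V trap.

4. Sum the intensity-weighted CCS distributions across every charge state. Measure both the compact fraction and the absolute precursor intensity, including adduct peaks, because a large share of a feeble signal may still be unusable.

5. Check the precursor's mobility before activating it, and first try an intense, compact, low-charge ion.

6. Confirm by diffusion NMR or small-angle X-ray scattering if you intend to claim a change in solution.

Extended ions in the original buffer are not enough reason to discard the preparation. Run the unfolding experiment at 20 mM unless a saltier sample supplies more compact ions, and if the conditions look alike, choose for stability and signal.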